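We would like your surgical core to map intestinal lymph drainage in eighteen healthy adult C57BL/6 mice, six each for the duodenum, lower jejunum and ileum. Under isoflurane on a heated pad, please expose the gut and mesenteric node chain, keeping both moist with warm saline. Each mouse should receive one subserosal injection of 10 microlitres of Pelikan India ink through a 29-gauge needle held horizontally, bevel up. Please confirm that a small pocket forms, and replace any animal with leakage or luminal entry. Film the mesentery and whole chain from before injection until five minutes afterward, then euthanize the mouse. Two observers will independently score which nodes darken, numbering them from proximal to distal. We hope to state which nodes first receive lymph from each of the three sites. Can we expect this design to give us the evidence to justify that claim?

The choice of ink is likely to defeat an otherwise sensible design. Black inks are not interchangeable in the mouse gut wall, a point observed experimentally and not evident from their composition. Pelikan India ink generally sits in the subserosal pocket without visibly entering the vessels, whereas Chinese calligraphy ink remains localized and reaches the node in seconds. Nobody has established why, and the finding may not extend to other brands or tissues.

One injection per mouse, continuous filming and independent observers would identify the first node well, provided that something travels to it. With the specified ink, the likely outcome is a set of good pockets and pale nodes, which would say nothing about where the lymph goes. A few more minutes of filming could not be relied on to change that.

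The core should replace the tracer with black Chinese calligraphy ink, for which AMI is a brand known to work, and try it in the ileum before committing the eighteen mice. Inject 10 microlitres undiluted and look for a compact deposit with a darkened vessel and node within one minute. Once that is seen, the remaining protocol can be expected to give the intended map.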